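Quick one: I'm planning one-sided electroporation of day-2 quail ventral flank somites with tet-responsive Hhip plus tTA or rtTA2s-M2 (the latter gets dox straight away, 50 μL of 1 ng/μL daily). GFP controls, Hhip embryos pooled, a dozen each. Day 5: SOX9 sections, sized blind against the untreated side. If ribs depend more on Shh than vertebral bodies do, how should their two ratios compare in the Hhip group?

I read each ratio as electroporated side over untreated side, so greater dependence on Shh should give a smaller number, provided Hhip reaches both sets of precursors.

The tet systems were developed in cultured mammalian cells, where the doxycycline concentration is held steady. An egg offers less control, so could pooling mislead? Without doxycycline, tTA is on, and rtTA2s-M2 is induced immediately here, so both should express over essentially the same window. The daily dose is only 50 ng, far too little to make toxicity plausible. It goes on at 1 μg/mL, ample for induction, although dilution into the egg could leave that group expressing more weakly. Even then, each embryo supplies both ratios under the same driver. Weak induction would pull both towards 1 and add scatter, but reversing their order would require the drivers to favour different tissues, and I see no reason for that.

The one-sided comparison, well established in chick, relies on accessible somites and a largely unaffected opposite side. Quail share that anatomy, ventral electroporation targets the sclerotome that forms both structures, and flank somites make ribs, whose early SOX9-positive condensations should be visible by day 5. The vertebral body does span the midline, so some Hhip spread or cell mixing could soften its asymmetry. However, Hhip acts most strongly near the cells making it, and each half of the body comes mainly from its own side, so I expect modest blurring when the halves are measured about the notochord.

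If ribs depend more on Shh, I expect the rib ratio in the Hhip group to be clearly below 1 and lower than the vertebral body ratio, which should be mildly reduced or near 1. Both ratios should be near 1 in the GFP controls, and pooling the two drivers should preserve that ordering.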